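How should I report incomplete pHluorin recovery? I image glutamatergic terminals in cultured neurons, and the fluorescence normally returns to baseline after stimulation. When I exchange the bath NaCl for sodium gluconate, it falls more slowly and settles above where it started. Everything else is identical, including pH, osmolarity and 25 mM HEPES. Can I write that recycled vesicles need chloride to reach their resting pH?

Holding everything else constant is the standard control, but it fails here because removing chloride makes the final pH sensitive to buffer trapped during endocytosis. HEPES that is harmless in normal saline can leave a plateau in gluconate.

Run chloride, gluconate and methanesulfonate, each with 5 and 25 mM HEPES. Time acidification separately from retrieval by quenching surface fluorescence at pH 5.25 just after stimulation and fitting the remaining decay. If lower HEPES or methanesulfonate removes the plateau while slowing persists, write that chloride speeds acidification and that the plateau depends on buffering.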